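Staining for the surface protein CD201 is meant to pick out blood stem cells from mouse marrow. Within hours of inflammation, however, the cells turn CD201 down while their numbers hold steady, so sorting on it discards the responders. A marker reports a cell's present state, and can vanish while other identifying features remain.

Exercise.

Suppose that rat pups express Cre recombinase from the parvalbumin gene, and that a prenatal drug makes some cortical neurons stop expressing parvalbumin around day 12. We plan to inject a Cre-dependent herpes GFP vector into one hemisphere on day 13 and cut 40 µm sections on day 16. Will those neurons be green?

Solution. Here too, the treatment suppresses the feature that defines the cells, which invites us to write them off too soon. Parvalbumin corresponds to CD201, and accepting only green cells that stain for it could understate the drug's effect.

They may well be green, because the vector needs only Cre. In newborn mice, neurons that recently lost a marker's detectable transcript and protein can still contain Cre, and a fast virus labels them without a reporter allele. In rats this remains a suspicion. Stain treated and control pups for Cre and parvalbumin on day 13. If total Cre counts hold while the parvalbumin-negative share rises, inject at that age and count every green cell before classifying it.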